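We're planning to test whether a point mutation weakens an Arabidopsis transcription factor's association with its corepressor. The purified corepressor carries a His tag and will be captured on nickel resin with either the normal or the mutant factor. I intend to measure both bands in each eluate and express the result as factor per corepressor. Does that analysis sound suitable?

Dividing by eluted bait is customary, but it assumes that prey leaves bait recovery alone. On cobalt beads, E. coli DnaA boosts His-YfdR recovery while its F46A mutant doesn't, so division masks some of their difference. That behavior is unproven for your proteins and resin.

Start with equal corepressor inputs: alone, with your highest wild-type dose, and with that dose of mutant, ideally three times. Quantify against standards within the stain's linear range. Divide only if bait recoveries clearly match. Otherwise, subtract each factor's no-bait background, compare what remains at equal doses, and list corepressor recovery separately.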